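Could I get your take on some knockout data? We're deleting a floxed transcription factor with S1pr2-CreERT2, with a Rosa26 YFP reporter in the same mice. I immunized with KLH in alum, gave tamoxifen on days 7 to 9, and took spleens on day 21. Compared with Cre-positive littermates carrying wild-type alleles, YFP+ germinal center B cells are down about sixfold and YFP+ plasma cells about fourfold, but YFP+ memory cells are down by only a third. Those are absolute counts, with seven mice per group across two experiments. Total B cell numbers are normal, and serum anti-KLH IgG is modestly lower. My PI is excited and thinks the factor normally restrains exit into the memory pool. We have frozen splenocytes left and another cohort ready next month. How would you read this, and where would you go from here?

I'd read this primarily as a defect in germinal center maintenance. Memory cells are enriched relative to GC cells, but their absolute number fell. S1pr2-CreERT2 also labels activated B cells that become memory without entering a GC, even with later tamoxifen, so these could mask a large loss of GC output. Their share is uncertain and may vary by system, so check it in yours. Early GC emigrants could also have left before the protein disappeared. Premature exit remains possible, but day 21 alone can't establish it.

First, sort YFP+ memory and GC cells from the frozen splenocytes and quantify deletion by genomic qPCR. The reporter can recombine without your target, so the surviving memory cells may be escapers. Also stain for KLH binding, isotype, CD73, CD80 and PD-L2. Selective loss of switched or CD80+ PD-L2+ cells would suggest reduced GC output. Don't pre-gate on isotype or KLH, since switched gates miss GC-derived IgM cells and antigen gates can enrich GC-independent ones.

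Use the next cohort for a time course, around days 11, 14 and 21. Increased exit predicts an early excess in absolute numbers of deleted, GC-derived memory cells, with more CCR6+ precursors within the GC. Failed maintenance predicts GC loss without that excess. Add a one-hour EdU pulse and active caspase-3 staining to separate poor proliferation from death. If mice are limited, prioritize days 11 to 14, before the GC has gone.

Longer term, cross in a doxycycline-repressible H2B-mCherry division reporter. YFP+ memory cells that dilute it are predominantly GC-derived, but confirm that knockout GC cells still dilute it fully.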